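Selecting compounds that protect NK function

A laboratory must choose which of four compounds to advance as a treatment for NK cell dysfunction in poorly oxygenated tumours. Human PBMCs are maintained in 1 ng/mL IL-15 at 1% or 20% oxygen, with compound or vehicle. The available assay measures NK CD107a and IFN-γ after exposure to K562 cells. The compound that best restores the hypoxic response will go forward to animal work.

The natural first choice is to culture for a week and rank compounds by how closely the hypoxic response approaches the normoxic one. By then, however, even vehicle cultures can appear rescued. Degranulation has equalized, and IFN-γ is often higher in hypoxia, apparently because normoxic cells lose cytokine output as they divide. An inactive compound could pass.

Run the screen on day 3, when both responses should be suppressed. Use whole PBMCs, as enriched NK cells leave little deficit to correct with these targets. Challenge for five hours at the culture's oxygen level. For every donor and treatment, subtract the unstimulated percentage from the stimulated percentage, then divide the 1% value by the 20% value. Confirm that vehicle gives a ratio below 1, and credit a compound only if the hypoxic response itself rises.

Support for this schedule is narrow, so first try days 3 and 7 in a few donors, using a division dye. Before advancing a winner, measure target death. Day 7 suits that test, because killing remains impaired even when CD107a looks normal.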